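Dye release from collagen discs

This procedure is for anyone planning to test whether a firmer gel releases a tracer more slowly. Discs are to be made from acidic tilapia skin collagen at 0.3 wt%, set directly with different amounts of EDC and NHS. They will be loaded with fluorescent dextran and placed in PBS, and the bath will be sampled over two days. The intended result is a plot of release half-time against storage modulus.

1. Fix the NHS:EDC molar ratio at 0.1 for every disc. This choice matters most, because a trend in release is hard to see among gels of similar firmness. The common coupling ratios of 0.5 and 1 narrow the stiffness range and make it respond unevenly to dose. Whatever chemistry lies behind that, the lower ratio gives the better spread.

2. Plan trial gels in triplicate at final EDC concentrations of 22, 50 and 100 mM, with 2.2, 5 and 10 mM NHS. Expect around 150, 800 and 1,500 Pa. Do not drop the NHS, or the gels will be only a third to a half as stiff.

3. Stay within that window. A gel made with 10 mM EDC is thin and unstable, and its breakup could be mistaken for fast release. At 150 to 200 mM, stiffness holds at about 1,650 Pa, adding little to the plot.

4. Chill the collagen and an aqueous solution of EDC, NHS and NaCl on ice to slow the reaction, then mix without neutralizing buffer. Fill identical molds, since thickness affects release, and leave overnight at 25 °C.

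5. Wash in six changes of PBS, 40 minutes each, to clear acid and leftover reagents.

6. Run rheometry at 37 °C after 24 hours, and accept gels whose storage modulus stays above their loss modulus. A new lot, salt level or pH might shift the values or even the best ratio. If yours depart from step 2, take doses from your own curve. If the spread is too small, recheck ratio and collagen concentration.

7. Cast and wash fresh discs at the confirmed doses, then soak them in dextran until uptake levels off. Loading after the washes avoids rinsing away the tracer.

8. Transfer the discs to equal volumes of PBS and express release as a fraction of each disc's load, since uptake can vary. Plot the half-times against the measured moduli of the three confirmed formulations.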